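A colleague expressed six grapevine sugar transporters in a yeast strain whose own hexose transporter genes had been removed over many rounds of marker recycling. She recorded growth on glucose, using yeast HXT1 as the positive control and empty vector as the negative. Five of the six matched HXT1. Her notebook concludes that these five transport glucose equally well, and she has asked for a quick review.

The curves show that five transporters work, but they do not establish equality. Repeated marker recycling can damage a host so that something other than uptake limits growth, even with HXT1. Add the wild-type parent in the same medium, fit each exponential slope of ln(OD) against time, and divide the HXT1 rate by the parental rate. One transporter may not restore everything, but a large shortfall alongside this tie makes the host suspect. In that case, build or obtain a cleanly Cas9-edited replacement, recheck recovery and compare all six again.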